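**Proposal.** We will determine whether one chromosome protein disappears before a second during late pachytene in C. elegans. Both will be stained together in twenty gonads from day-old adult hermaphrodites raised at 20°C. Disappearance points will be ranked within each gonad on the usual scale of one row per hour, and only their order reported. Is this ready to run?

**Review.** A general conversion is being applied to one narrow region, which can give that region a pace belonging to somewhere else. Indeed, nuclei slow from about 1.2 rows per hour in early pachytene to 0.8 in the middle and 0.57 late, so mid-to-late transit lasts about 1.5 times what the rule implies.

For that to mislead, however, the conclusion must depend on elapsed time. This one depends only on sequence within a gonad. Nuclei pass through the rows in the same order at any speed, so the protein lost at the earlier row is lost first. Go ahead with the staining and ranking as written.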